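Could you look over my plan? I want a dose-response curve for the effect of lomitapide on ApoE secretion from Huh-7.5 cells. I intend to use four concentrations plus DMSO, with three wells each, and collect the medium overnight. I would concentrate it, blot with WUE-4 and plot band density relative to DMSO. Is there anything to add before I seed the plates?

Add a neuraminidase digestion before the gel. Huh-7.5 cells secrete sialylated ApoE even without drug, and the sialic acid depresses its WUE-4 signal despite denaturation. Dividing by DMSO corrects for this only if sialylation is identical at every dose, which you cannot assume.

1. Divide the concentrate from each well, including the DMSO wells, into two equal portions.
2. Give one neuraminidase and the other buffer alone, and hold both at 37°C for an hour.
3. Blot the pairs together, and check that the enzyme has turned the slow bands into a faster one at every dose.
4. Divide each digested signal by the mean digested DMSO signal on that blot.

Lomitapide's increase in secretion from these cells is visible without digestion, but your curve also depends on the relative size of each response. How closely digested signal follows true amount is not established, so label the axis as relative ApoE signal. Build the curve from the digested lanes.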